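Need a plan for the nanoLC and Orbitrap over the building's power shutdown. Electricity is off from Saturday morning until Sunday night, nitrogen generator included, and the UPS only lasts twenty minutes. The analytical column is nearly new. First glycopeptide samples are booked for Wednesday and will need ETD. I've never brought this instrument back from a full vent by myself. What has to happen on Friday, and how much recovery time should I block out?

Do a controlled shutdown on Friday and block out all of Monday and Tuesday. Wednesday is realistic, but reserve Thursday as a fallback. Follow your model's manual for the switch order, and ask an experienced colleague to join the restart.

On Friday morning, run a QC digest and record pressures, calibration status and ETD reagent signal as your baseline. Wash the column, leave it in the maker's storage solvent, depressurize slowly and cap both ends. Flush and switch off the LC, refrigerate samples and back up the computer. Let the transfer tube and ETD source cool with nitrogen still flowing, then shut down. Leave the main switch off so returning power cannot restart anything, and leave cylinder gases connected.

Early Monday, confirm that power, cooling, exhaust and nitrogen are stable, check the forepump oil if applicable, and pump down. Start the bakeout as soon as the software allows, budgeting 12 to 24 hours including cooling. If the vacuum stalls, check the vent valve and any disturbed seals, then call service that day.

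On Tuesday, purge the LC and ramp column flow gently. Once vacuum is near baseline and temperatures have settled, calibrate, including ETD, and repeat the QC. Finish with a fetuin digest using Wednesday's method, because good HCD data won't tell you whether ETD has recovered.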